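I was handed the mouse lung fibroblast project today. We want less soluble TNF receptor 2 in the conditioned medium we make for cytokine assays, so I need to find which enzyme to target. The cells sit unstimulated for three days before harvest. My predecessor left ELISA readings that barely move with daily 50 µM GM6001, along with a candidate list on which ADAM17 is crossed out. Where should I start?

I should knock down ADAM17 stably before accepting that deletion. Even replenished GM6001 can miss ADAM17-dependent release over several unstimulated days. Evidence is slim and may not extend to mice, so I'll run the drug alongside.

I'll use two lentiviral shRNAs, confirm depletion at both ends of collection, and compare receptor released per cell with a non-targeting control. If both lower it, ADAM17 returns. I'll drop it only if strong depletion confidently excludes a worthwhile decrease. Separately overexpressing TIMP-1, TIMP-2 and TIMP-3 will add support if only TIMP-3 suppresses release without killing cells.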